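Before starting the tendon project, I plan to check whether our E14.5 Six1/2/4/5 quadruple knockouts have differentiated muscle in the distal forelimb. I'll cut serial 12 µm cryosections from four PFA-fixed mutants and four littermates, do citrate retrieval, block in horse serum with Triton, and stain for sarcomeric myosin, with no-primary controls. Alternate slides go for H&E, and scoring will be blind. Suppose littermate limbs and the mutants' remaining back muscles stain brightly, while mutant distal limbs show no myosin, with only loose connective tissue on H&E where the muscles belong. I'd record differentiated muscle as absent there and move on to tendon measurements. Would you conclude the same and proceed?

A blank mutant limb beside a bright littermate limb could reflect something other than missing muscle if the mutant tissue were harder to stain. Fixation can vary between embryos, and myosin detection after PFA depends on retrieval. Here, though, the mutants' own back muscles stain brightly, so the antibody finds its epitope in that genotype after that processing. The littermate limbs show that the protocol also works in small distal structures, and the no-primary controls address whether the bright signal is merely secondary antibody background.

Mutant limbs may also be smaller or differently shaped, so a nominally matched section could pass beside a muscle. That would trouble me with a few selected levels. With serial 12 µm sections from four mutants, a muscle belly is very unlikely to escape repeatedly, and the intervening slides are being examined by H&E. Blind scoring limits any tendency to search the mutants less carefully.

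Could the mutants simply be behind in development, or making a different myosin? Distal forelimb muscles are normally recognisable by E14.5, and with a modest delay I would still expect condensed muscle masses or early myotubes. Fibres carrying an isoform the antibody missed should likewise remain visible on H&E. Finding only loose connective tissue argues against both, using a readout that does not depend on the antibody. The regional pattern also makes biological sense, since Six proteins are needed for the migratory precursors that supply the limb, while some axial muscle can form without them.

These sections would not tell me whether precursors never arrived, died, or persist as scattered undifferentiated cells. However, the proposed statement concerns only differentiated muscle in the distal forelimb at this stage, and it holds under any of those histories. Staining for progenitors would answer a separate question that the tendon measurements do not need settled.

Given those results, I would reach the same conclusion, record differentiated muscle as absent from the E14.5 mutant distal forelimb, and start on the tendons.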